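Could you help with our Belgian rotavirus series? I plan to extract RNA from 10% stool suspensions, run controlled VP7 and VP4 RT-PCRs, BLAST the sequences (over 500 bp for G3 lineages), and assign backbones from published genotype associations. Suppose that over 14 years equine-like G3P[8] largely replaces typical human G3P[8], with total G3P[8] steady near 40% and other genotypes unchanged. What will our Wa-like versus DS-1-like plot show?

I first wonder whether the two G3 lineages will be separated, since calling every G3P[8] Wa-like would hide the change. Their VP7 sequences differ by very roughly 15–20%, or 75–100 positions in 500 bases, against perhaps a few sequencing errors. That leaves ample margin, provided equine-like G3P[8] is assigned its published DS-1-like association.

Next I consider reassortment, because two segments are standing in for eleven. Some G3P[8] strains will carry unexpected backbones, and G9P[4] can be mixed. If roughly a tenth of G3P[8] were misassigned, the plot would be off by about 4 percentage points, against a shift approaching 40. Erasing the trend would require most equine-like strains to be Wa-like, which is unlikely. Errors among the unchanged genotypes would only add a constant offset.

So I expect the DS-1-like share to rise by up to about 40 points and the Wa-like share to fall correspondingly, even though total G3P[8] stays flat. For illustration, if other DS-1-like strains contribute 20%, then 90% replacement takes DS-1-like from 20% to 56% and Wa-like from 80% to 44%. Whether the lines cross depends on your baseline. I would label the backbones as inferred.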